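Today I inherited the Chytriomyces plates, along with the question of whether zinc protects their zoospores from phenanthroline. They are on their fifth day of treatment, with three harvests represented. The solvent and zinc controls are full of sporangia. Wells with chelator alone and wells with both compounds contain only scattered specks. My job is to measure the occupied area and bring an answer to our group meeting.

Those specks could be dead or merely stalled, and area won't tell me which. Zinc might be keeping them alive without permitting growth.

I'll image today, switch every well to plain medium without losing the spores, and image again in four days. Each time, I'll take combined-treatment coverage minus chelator-only coverage, handling both groups alike. If zinc pulls ahead only after the switch, it preserved their ability to recover. That isn't guaranteed in this species, but I can't report a lack of protection before looking.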